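Weak lipid labelling in fibroblasts fed carbon-13 galactose might suggest cells with a synthesis defect. If glucose was lowered to favour the tracer, however, the medium may be at fault. Labelling reportedly drops, probably because glucose powers and supplies synthesis. Providing the substrate you follow does not provide everything needed to process it.

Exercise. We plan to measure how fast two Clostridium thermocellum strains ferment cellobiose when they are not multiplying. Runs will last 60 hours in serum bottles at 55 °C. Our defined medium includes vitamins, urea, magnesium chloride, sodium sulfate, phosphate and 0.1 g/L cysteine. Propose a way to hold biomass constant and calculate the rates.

Solution. Something must be withheld while a pathway is expected to run, and if the pathway depends on it, capacity will read low. Cellobiose is the substrate being followed, as galactose was, and urea is the tempting thing to cut, as glucose was. Its removal is known to slow fermentation after about 24 hours and strand half the sugar. Ammonium may be needed to activate glycolytic enzymes. Both strains could be misjudged as poor fermenters.

Fibroblasts can stay in their regular medium, but here growth must still be stopped. Keep urea and restrict sulfur, remembering that cysteine supplies it too: remove sodium sulfate and reduce cysteine to 0.01 g/L. Allow roughly one doubling, and set time zero at each strain's plateau. Find fermented cellobiose per litre as moles consumed minus half the moles of glucose released, then divide by biomass concentration and elapsed time. Do this for each interval, since rates decay quickly at 55 °C.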